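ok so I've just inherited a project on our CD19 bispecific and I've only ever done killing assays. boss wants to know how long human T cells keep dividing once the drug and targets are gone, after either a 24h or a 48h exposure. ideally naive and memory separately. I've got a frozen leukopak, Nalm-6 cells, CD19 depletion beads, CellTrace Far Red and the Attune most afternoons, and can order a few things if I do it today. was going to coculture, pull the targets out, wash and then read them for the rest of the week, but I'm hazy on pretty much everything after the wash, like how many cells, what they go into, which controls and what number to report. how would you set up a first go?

I'd purify naive and memory T cells first, since activation blurs their markers, then count a fresh well daily after washout. Today, order untouched isolation kits, counting beads, viability dye, IL-7, IL-2, anti-IL-2 (MQ1-17H12) and basiliximab (anti-CD25). Add biotinylated anti-CD22 and streptavidin beads, because your drug may block the CD19 beads.

Rest thawed cells overnight, isolate about ten million per subset and label with 1 µM Far Red. Coculture 1:1 with Nalm-6 at your killing EC90. At 24 or 48 hours, pipette well to break conjugates, deplete, wash three times and check for leftover targets with CD10.

Replate 20,000 cells per round-bottom 96-well in 200 µL RPMI with 10% serum, 5 µg/mL anti-IL-2, 1 µg/mL basiliximab and 31.6 U/mL IL-2. The blockers stop the cells' own IL-2 prolonging division, while the added IL-2 keeps enough alive for late counts. This recipe is for bead-activated naive cells, so check both subsets against blockers alone: survival should improve without extra division. Lower the IL-2 if division rises.

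Read triplicates at washout and daily to day seven, staining for CD4 and CD8. Include no-drug cocultures in 1 ng/mL IL-7 as your undivided reference, drug and targets left in, and unblocked washouts with and without 50 U/mL IL-2 to reveal cytokine limitation. To check carryover, put final-wash supernatant on fresh T cells and targets.

Divide each generation's absolute count by 2 raised to its generation number, then use those corrected counts to calculate mean division number. Report hours from washout until that plateaus, plus divisions gained, for both the recipe and plain medium. Plot both exposures from first stimulation too, as the 24-hour cells won't have started dividing at washout.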